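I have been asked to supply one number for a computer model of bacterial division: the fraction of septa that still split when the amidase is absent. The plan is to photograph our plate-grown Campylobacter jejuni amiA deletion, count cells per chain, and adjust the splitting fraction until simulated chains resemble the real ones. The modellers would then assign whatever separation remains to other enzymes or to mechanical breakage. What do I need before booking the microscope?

My fitted number will depend heavily on the longest chains, and those are what this mutant loses with restreaking. Within five plate passages they drop out and growth improves, with no suppressor detectable by sequencing. That comes from looking at plates and micrographs of one strain, without counts, so I have no correction factor to apply. If I fit to a long-maintained culture, I will overestimate how readily a new mutant separates, and the model will give AmiA too little credit.

So I need the history of each culture first. I'll take the least-passaged isolates, or try remaking the deletion if none survives, and grow them beside wild type and the complemented strain. At 24 hours I'll image them on agar slabs, keeping the clumps in view so that tangled long chains aren't left out. After five passages I'll image their descendants at the same plate age and fit that set separately.

The modellers will get the early fit as their input, with the later fit beside it and a passage number on each.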